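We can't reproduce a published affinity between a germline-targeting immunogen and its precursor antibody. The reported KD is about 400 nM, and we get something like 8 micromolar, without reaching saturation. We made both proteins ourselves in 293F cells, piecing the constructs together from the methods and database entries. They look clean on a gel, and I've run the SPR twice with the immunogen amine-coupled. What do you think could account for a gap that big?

My first suspect is a construct mismatch, since one missing targeting mutation, extra glycan, or wrong allele or junction residue can cost twentyfold. Ask the authors for exact sequences, and check whether they used cells or treatments that give smaller glycans.

Next is amine coupling, which can compromise the epitope. Capture the IgG at low density and run monomeric immunogen from about 20 nM to 20 micromolar. Check the published format too, because a multivalent analyte could have produced 400 nM through avidity.

Finally, gels miss misfolding and aggregation, so purify both proteins by size exclusion and test the immunogen against a mature antibody. Without saturation, your 8 micromolar is only approximate.

If the gap survives these checks, request the authors' proteins and cross-test them with yours to identify the faulty partner.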